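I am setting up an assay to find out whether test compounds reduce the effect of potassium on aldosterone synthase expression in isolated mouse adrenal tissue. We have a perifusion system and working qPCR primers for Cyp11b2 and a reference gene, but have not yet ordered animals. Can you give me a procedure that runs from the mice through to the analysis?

Your most important choice is to use female mice. Going from 3 to 5 mM K+ for 90 minutes approximately doubles Cyp11b2 mRNA in their adrenal fragments, but you should expect no measurable increase in fragments from males. It is tempting to assume either sex will do, because both raise aldosterone on high-potassium food. That does not carry over to isolated tissue, for reasons still unknown.

1. Obtain about six C57BL/6 females, eight weeks old, for each treatment. Include vehicle and 10 nM tacrolimus, which should prevent induction.
2. Provide a diet below 0.02% potassium overnight. The protocol works with this step, but its necessity has not been tested.
3. Trim the fat from both adrenals and cut each into four, keeping the glands apart.
4. Perifuse with carbogen-gassed medium containing 3 mM K+ at 37°C and 0.15 mL/min for 30 minutes.
5. Add compound or vehicle for 60 minutes.
6. Continue treatment for another 90 minutes, with all pieces of one gland at 5 mM and the opposite gland at 3 mM.
7. Extract RNA and run qPCR. Calculate ΔCt = Ct(Cyp11b2) − Ct(reference), then ΔΔCt = ΔCt(stimulated) − ΔCt(control). Each animal's fold change is 2^(−ΔΔCt).
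8. Test compound against vehicle using the ΔΔCt values.

Run vehicle alone first and look for a shift of about one cycle. Its standard deviation, s, sets the final group size at roughly 16s²/d² for 80% power to detect d cycles. If nothing shifts, review sex and diet before adding potassium or time.

Support for the male nonresponse is sparse, and another strain or a stronger or longer stimulus might work. You can check with females as positive controls, but keep the analyses separate, because pooling could cost half the effect. This advice does not extend to humans, since adenoma tissue from men can respond to 5 mM K+.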